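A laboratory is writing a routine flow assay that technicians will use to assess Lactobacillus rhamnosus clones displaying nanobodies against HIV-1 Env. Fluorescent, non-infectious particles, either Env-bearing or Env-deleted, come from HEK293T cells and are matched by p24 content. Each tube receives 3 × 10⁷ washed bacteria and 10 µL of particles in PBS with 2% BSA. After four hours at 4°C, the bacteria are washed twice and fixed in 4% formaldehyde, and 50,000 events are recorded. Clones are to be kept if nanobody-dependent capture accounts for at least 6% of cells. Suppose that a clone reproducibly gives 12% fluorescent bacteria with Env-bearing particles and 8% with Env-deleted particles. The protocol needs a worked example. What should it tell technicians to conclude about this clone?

The tempting calculation is 12% minus 8%, giving four percentage points and a rejected clone. Counting error does not threaten that difference, since 50,000 events give about 6,000 and 4,000 positives and the result is reproducible. Bacterial number, incubation, washing and fixation are shared, and p24 matching makes a large difference in particle dose unlikely.

However, the criterion concerns capture that depends on the nanobody, and both tubes contain the nanobody. What changes is the particle surface. Subtraction works only if Env-deleted particles stick to the bacteria as much as Env-bearing particles would without the nanobody. Env is heavily glycosylated, and removing it could change adhesion to the bacterial wall or expose more of the producer cell membrane. Matching p24 does not establish equal stickiness, and BSA does not guarantee it.

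This would matter little if the background were small, but it is twice the difference being measured. If Env-bearing particles labeled only 5% of bacteria lacking the nanobody, the nanobody would account for seven points and the clone would pass. If they labeled 11%, perhaps through native adhesins binding Env glycans, it would account for one point and the clone would fail. Both hypothetical outcomes fit the stated readings, and neither can be assumed.

The worked example should therefore read: “This clone shows four percentage points more binding with Env present, but its nanobody-dependent capture is undetermined. Hold the clone and test it alongside the same strain displaying an irrelevant nanobody, using the same Env-bearing particle preparation and gate. Subtract that control from the clone's value, and keep the clone if the difference is at least six points. For a clone reading 12%, the control must read 6% or less.” Confidence is high that the original two tubes cannot settle the decision.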